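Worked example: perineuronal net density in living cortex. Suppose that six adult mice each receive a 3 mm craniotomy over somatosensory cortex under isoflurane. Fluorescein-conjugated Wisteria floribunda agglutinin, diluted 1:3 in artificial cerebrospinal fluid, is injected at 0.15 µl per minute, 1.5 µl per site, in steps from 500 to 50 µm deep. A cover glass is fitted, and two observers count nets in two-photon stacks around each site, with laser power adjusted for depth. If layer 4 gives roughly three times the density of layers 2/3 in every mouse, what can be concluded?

The signal comes from fluorescein on a lectin that binds N-acetylgalactosamine-bearing glycans, which in cortex are concentrated on the chondroitin sulphate proteoglycans of perineuronal nets. A counted net therefore needs the right glycan, access to lectin and enough contrast to be recognised. The useful test is whether a cortex with equal densities in both layers could produce this result.

Uneven delivery could hide nets, but it would have to conceal about two thirds of those in layers 2/3 relative to layer 4, in all six mice. The injection steps through both layers, and 1.5 µl is generous, exceeding the roughly 0.4 µl of tissue in a cylinder 1 mm wide and 0.5 mm deep. Missed nets are likelier at the edge of the labelled region than throughout one layer near the site.

Other structures could also fluoresce, including diffuse matrix, vessels and debris along the pipette track. These would have to supply two false nets for every real one in layer 4. Nets form distinctive lattices around dark cell bodies and proximal dendrites, so confusion on that scale is implausible.

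Depth affects detection too. Scattering reduces contrast in layer 4, roughly 350 to 500 µm down, and extra laser power compensates only partly. This would mainly lose deep nets, shrinking the observed difference. With equal true densities, the counts should thus be similar or somewhat lower in layer 4.

The supported conclusion is that nets binding this lectin are substantially denser in layer 4 than in layers 2/3 of living adult mouse somatosensory cortex, by about threefold in the sampled regions. This fits their established concentration around layer 4 parvalbumin interneurons. The ratio is approximate and applies to lectin-positive nets, since nets lacking the recognised glycan are not counted.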